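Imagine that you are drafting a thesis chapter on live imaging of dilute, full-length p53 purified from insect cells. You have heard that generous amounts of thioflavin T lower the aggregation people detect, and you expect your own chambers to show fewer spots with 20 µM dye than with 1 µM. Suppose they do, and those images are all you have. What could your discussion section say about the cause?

You can state firmly that the high dose underestimates aggregation. Offer the causes as possibilities: dye may hinder growth, or it may mask aggregates through background or quenching.

To say more, grow a solvent-matched reaction without dye alongside the others, wash them identically, restain all at 1 µM, and image promptly. Against a clearly visible reference, a lasting deficit points to inhibition, while recovery points to masking. Until then, name both possibilities, and take your measurements at 1 µM, which reveals these aggregates without significantly changing their formation.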